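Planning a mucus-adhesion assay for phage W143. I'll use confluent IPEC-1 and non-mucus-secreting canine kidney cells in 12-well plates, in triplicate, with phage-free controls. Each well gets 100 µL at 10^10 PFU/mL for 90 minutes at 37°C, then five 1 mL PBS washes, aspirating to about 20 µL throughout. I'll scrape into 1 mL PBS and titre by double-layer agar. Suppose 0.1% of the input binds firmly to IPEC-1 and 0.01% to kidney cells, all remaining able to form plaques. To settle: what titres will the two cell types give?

Each well receives 10^9 PFU, so your assumed binding leaves 10^6 PFU on IPEC-1 and 10^5 PFU on the kidney cells. With an inoculum so much larger than the bound fraction, the first thing to check is whether free phage could survive the washes and be counted as adherent.

Aspirating the inoculum to 20 µL leaves about 2 × 10^8 free PFU. Each 1 mL wash then dilutes that about 51-fold, and five washes give roughly 3 × 10^8-fold, leaving less than one PFU with ideal mixing. Real washing is less efficient, but to add even 10% to the kidney cell count, the washes would have to average only about sevenfold each. Even tenfold per wash would leave just 2,000 PFU, or 2% of the smaller signal. Carry-over is therefore unlikely to matter, and titring the last wash would readily confirm that.

The other consideration is dispersal, since a sheet of scraped cells carrying several phages could give a single plaque. Your premise is that the bound phages all remain able to form plaques, and the loading is modest, at roughly a few phages per IPEC-1 cell or fewer. Erasing the difference would take about tenfold greater undercounting on IPEC-1, which is unlikely in a well-dispersed sample. Pipette and vortex thoroughly before diluting, and plate the whole suspension without spinning out the cells that carry your signal.

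You should expect about 1 × 10^6 PFU/mL from IPEC-1 and 1 × 10^5 PFU/mL from the kidney cells, a tenfold difference, with no plaques in the phage-free controls. The residual 20 µL changes those figures by only 2%. Plating 100 µL of the 10^-3 dilution for IPEC-1 and the 10^-2 dilution for the kidney cells should give about 100 plaques each.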